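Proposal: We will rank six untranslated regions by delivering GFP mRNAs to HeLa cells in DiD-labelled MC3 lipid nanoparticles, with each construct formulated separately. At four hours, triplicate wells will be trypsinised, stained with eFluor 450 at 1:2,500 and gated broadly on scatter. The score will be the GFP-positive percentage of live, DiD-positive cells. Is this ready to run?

Review: Not quite. The score treats everything that passes one exclusion test as capable of responding. Whenever a treatment injures cells in a way that the test partly misses, those cells swell the denominator, and injury reads as low activity. Here that would depress the scores, and a good sequence in a harsher preparation could be discarded.

Within hours, these particles can create a damaged HeLa population with low forward scatter, nearly normal uptake and almost no expression. At your dilution, eFluor 450 catches only about half of it, possibly because of how it penetrates damaged membranes. Propidium iodide (PI) and Annexin V catch essentially all.

Please compare treated with untreated scatter for every preparation, and back-gate the DiD-positive, GFP-negative cells. Add parallel wells with unlabelled particles and non-fluorescent cargo to avoid colour clashes. Stain these unfixed with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes in the dark, then dilute and acquire without washing. Rank the constructs within the main, stain-negative population, and list the damaged fraction beside each score.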